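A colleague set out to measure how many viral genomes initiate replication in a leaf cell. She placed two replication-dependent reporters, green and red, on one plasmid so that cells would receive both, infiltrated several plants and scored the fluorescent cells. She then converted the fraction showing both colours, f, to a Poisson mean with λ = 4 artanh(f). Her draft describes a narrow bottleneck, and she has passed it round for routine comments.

The draft's number is only a lower bound. Its formula requires each colour to supply half the founders, whereas the construct ensures only equal delivery. One linked replicon can found several times as often as its partner. Many cells with multiple founders then show one colour, and the estimate can fall to about half the truth.

The existing scores can settle this. For each plant, she should separate green-only (G), red-only (R) and double-positive (B) cells. The fraction of red-positive cells without green estimates exp(−λg), so λg = ln(1 + B/R), and likewise λr = ln(1 + B/G). She should report λ = λg + λr together with the green share, λg/λ, and resample whole plants for intervals. Comparing all green cells with all red cells would understate any skew. If either single-colour class is empty, the data set no upper limit.

Before claiming a bottleneck, she should also verify co-delivery with non-replicating reporters and check that λ survives unlinking the replicons and changing the inoculum tenfold. The estimate still assumes independent Poisson founders that stay within their cells.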